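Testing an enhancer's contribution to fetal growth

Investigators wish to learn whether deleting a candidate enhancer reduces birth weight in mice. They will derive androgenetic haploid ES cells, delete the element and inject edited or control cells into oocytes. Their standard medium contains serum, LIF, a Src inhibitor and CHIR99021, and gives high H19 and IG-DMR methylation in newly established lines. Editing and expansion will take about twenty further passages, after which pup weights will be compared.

Continued serum culture erodes these imprints, producing small pups that could be blamed on the deletion. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from blastocyst plating onward. Supply 15% serum for the outgrowth, which otherwise fails to passage, but transfer permanently to serum-free N2B27 after one or two passages. Because this schedule has been tested in few lines and clones vary, confirm high methylation at both regions by bisulfite sequencing in every edited and control clone. Only then compare weights, using caesarean delivery to capture growth-retarded pups.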